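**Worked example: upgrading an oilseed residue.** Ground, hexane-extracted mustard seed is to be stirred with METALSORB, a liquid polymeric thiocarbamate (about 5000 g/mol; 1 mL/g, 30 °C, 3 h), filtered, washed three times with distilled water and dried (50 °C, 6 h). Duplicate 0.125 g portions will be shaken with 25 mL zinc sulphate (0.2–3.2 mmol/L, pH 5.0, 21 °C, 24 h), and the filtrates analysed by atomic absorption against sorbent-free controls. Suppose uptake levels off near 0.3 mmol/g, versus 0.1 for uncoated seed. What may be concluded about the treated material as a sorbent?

The measurement is zinc lost from solution. At 5 g/L of solid, 0.3 mmol/g corresponds to removing 1.5 of the highest 3.2 mmol/L, so the plateau does not reflect exhaustion of zinc. Hexane removes oil, mild drying should leave the matrix largely intact, and sulphate complexes zinc only weakly. The sorbent-free controls cover losses to vessels and filters.

Water could strip the polymer during the soak. However, three washes should already have removed most loose material, and losing binding sites would lower uptake. Zinc held by dissolved polymer would pass the filter and still register by atomic absorption, again lowering apparent uptake. Inflation would require enough polymer to survive washing, then detach and precipitate roughly 1 mmol/L of zinc. Some leaching is plausible, but that much is unlikely.

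The reagent also brings alkalinity, as such products usually do. It can extract protein and expose or deprotonate carboxyl groups, but those changes are real properties of the treated material. Residual base could instead precipitate zinc hydroxide, although explaining the gain would take roughly 0.4 mmol of base per gram after washing, with the solution reaching about pH 7 or above. That is unlikely to dominate in a washed solid tested at pH 5, and a final pH reading would readily expose it.

The treated seed is therefore the better zinc sorbent under these conditions, with a capacity near 0.3 mmol/g (about 20 mg/g), roughly three times that of uncoated seed. Retained sulphur ligands are the likeliest cause, although the comparison measures the treatment as a whole and does not establish reusability or effluent purity.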